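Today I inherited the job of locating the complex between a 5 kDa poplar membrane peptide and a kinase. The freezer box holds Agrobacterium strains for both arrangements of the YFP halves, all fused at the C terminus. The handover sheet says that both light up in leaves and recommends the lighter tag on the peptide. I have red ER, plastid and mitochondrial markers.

The glow arises wherever the tagged proteins end up together, and either fragment could alter where my peptide goes. Two bright arrangements might therefore mark different organelles, and the lighter tag guarantees nothing. I will image both against all three markers and compare the six mixes side by side. I also need N-terminal peptide fusions and a density series starting at OD600 0.1 per strain, since position and dose can each shift localization. I will record every pattern and rule out no organelle from one arrangement.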